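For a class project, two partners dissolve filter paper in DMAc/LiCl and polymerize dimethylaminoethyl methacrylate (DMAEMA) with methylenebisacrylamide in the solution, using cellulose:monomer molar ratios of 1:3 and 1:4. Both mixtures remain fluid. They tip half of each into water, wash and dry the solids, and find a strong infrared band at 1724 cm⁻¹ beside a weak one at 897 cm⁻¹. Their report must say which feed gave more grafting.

Question 1. Why can these spectra not settle the matter?

Answer. Fluid mixtures can still contain crosslinked PDMAEMA microgel. Adding water encloses it in cellulose, where it resists washing and adds to the ester band. The ratio may come out ten or more times too large, mostly reflecting particles.

Question 2. What should the partners do with the remaining halves?

Answer. They should take out the roughly 30 µm particles while the cellulose is still dissolved. This means diluting fivefold with DMAc/LiCl, centrifuging at about 1,450 × g for 10 minutes, and filtering the supernatant at 10–16 µm. They then precipitate the filtrate in water, soak it for five days with changes every two days, vacuum-dry it, and compare I(1724)/I(897) between feeds.

Question 3. How far can they trust the new ratios?

Answer. A washed pellet with an ester band but no 897 cm⁻¹ band supports a clean separation. Dividing each old ratio by its new one shows that batch's bias. The new values remain relative indices, since fine gel or trapped chains could persist without being bonded.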